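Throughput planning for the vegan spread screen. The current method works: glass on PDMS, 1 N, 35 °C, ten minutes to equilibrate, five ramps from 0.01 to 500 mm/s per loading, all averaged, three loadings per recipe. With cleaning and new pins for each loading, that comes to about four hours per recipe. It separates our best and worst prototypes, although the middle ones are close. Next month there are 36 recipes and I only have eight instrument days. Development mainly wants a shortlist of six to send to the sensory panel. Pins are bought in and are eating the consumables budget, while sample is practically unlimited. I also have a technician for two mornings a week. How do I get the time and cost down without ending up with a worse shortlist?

I would screen all 36 with one shortened loading each, ranked on the first ramp, then spend the replication on the recipes near the cutoff. The current method needs 144 hours and you have about 64, so aim for roughly 40 minutes per screening loading.

Sliding can break a spread's emulsion and leave a fat film that lowers friction, more in some recipes than others. Averaging five ramps may therefore be squeezing your middle prototypes together. This may not hold for your vegan recipes, so first reanalyse your existing data ramp by ramp. Check whether first ramps repeat between loadings, separate the prototypes better or change their order. If they repeat well, drop to one ramp, with no running in on the sample. If they read consistently high, run a plain oil on new pins, and if that drifts too, condition and clean the pins before loading.

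Trim the uninformative speeds, especially the slowest, which can take most of the time, but keep the friction peak and the eating range of roughly 2 to 200 mm/s. Gaps seen only at low speed may not be perceptible. Keep the load, temperature and equilibration unchanged.

Next, spend half a day testing pin reuse. Alternate a good and a poor spread on one set, washing with mild detergent, rinsing and drying between them, and compare first ramps with your new-pin results. PDMS absorbs some oil, so watch for drift. If the results hold, reuse each set for the number of loadings you tested, with the rinse and wash kept identical. If they don't, use new pins throughout, which still takes about 65 to 70 sets instead of 108.

Then allow four days for the screen, in random order, with one reference spread each day. Use the next three days to give the best 12 or so two more loadings each on new pins, and keep the last half day for repeats. Run three ramps on these, ranking on the first and using the fall in peak friction by the third to judge shear stability. Carry forward any recipe within normal loading-to-loading scatter of sixth place. If single loadings prove too noisy for that, use them only to remove the clearly poor half.

Have the technician portion samples, wash parts and prepare pins in batches. A second holder, if available, lets cleaning overlap with measuring. Since sample is plentiful, always load fresh, and drop any recipe that oils off or spreads badly before it reaches the instrument. Where the final places are tied, choose contrasting formulations, because the panel will learn more from those.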